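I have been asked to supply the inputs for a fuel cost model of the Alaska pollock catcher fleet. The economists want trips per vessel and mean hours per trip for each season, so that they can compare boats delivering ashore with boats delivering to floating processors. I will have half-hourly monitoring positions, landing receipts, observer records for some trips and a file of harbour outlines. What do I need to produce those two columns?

Both columns depend on finding every call. Cutting tracks at the harbour outlines is tempting, since these boats normally have to transmit in port. Yet roughly an eighth of their trips can lack an in-port position at one end or the other, probably mostly because of silences in transmission. Each call I miss removes a trip from the count and can more than double an apparent duration. The model would then charge steaming fuel for hours spent tied up.

First I need a separate zone for each port and floating processor. I'll use a 10 nautical mile radius where the only reason to approach is to call, and shrink it near fishing grounds or through traffic.

Most of my effort goes into the next step, inferring calls that left no record. I'll judge distance from port, speed and elapsed time between positions together, and tune the thresholds port by port. A silence too short to allow a detour to any delivery point won't split a trip.

Where an end port is still missing, I'll get it from the receipt after checking the date. Should that imply more than 14 knots from a 12-knot vessel, I'll substitute the port closest to the last position before the silence.

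Then I'll carry the clock to the dock. Linear extrapolation does for small zones. For large ones I'll add the average boundary-to-dock time from unbroken tracks, separately for each port and for inbound and outbound legs.

This procedure's durations generally match observers' at fleet level, though how much it improves on outlines alone hasn't been measured. I'll mark trips under about 12 hours, whose durations seem biased. I'll also review gaps over four hours, possible brief stops and processors that moved, since calls can still hide there. The economists will get counts and hours from the reconstructed trips, with those flags attached.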